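When an outcome has several requirements, evidence that one is met will overstate how often all are met.

Mice whose blood vessel lining cannot secrete Wnt signals retain some liver cells that stain for the enzyme activating carbon tetrachloride. The stain predicts injury, yet a single dose can leave no detectable damage. Possibly those cells activate too little of the chemical to die.

Likewise, a fluorescent signal reports contact between two proteins needed for nerve transmission. It persists at nerve endings after a third, indispensable partner is cut and transmission has ceased, probably because the two can associate alone. In both cases a real marker promises an outcome that never arrives.

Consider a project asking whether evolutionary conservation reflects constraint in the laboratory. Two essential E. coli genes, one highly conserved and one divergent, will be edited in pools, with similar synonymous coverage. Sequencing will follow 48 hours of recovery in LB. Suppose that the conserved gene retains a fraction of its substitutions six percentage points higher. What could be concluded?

This result would also rest on a partial requirement. Like staining or protein contact, detection shows that something is in place: the edit was made and its DNA remains. Tolerance further requires that the cell keep multiplying. Damaging edits can linger beyond recovery, probably through excess enzyme capacity, and their clearance differs between genes. Both fractions are therefore likely to be high, and slower clearance alone might supply the six points. We could not yet say that the conserved gene is less constrained.

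No standard correction exists, so the excess must be measured. After overnight expansion, passage three cultures per library, transferring about 1,000 edited cells per variant. Sequence at 0, 5, 10 and 15 generations at comparable depth, and continue if either gene is still losing variants appreciably. At a common endpoint where both losses have levelled off, divide surviving by designed substitutions, and base the conclusion on that difference.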